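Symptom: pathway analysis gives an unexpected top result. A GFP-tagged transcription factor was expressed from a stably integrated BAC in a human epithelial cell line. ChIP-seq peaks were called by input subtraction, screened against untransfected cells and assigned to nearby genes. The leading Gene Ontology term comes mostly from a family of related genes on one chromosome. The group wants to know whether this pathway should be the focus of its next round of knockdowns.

**Likely cause.** The family may lie beside the factor's gene on the BAC. Everything on the clone contributes reads to its original genomic position. A c-fold rise in copy number turns the subtracted signal into c × (ChIP − input), so faint background can become a run of peaks. Untransfected cells have no such rise and cannot be relied on to remove them. Related neighboring genes can then dominate an enrichment test.

**Remedy.** Rebuild the gene list before ordering knockdowns.

1. Establish both ends of the BAC in your reference assembly, using clone records, aligned end sequences or the stretch of elevated input coverage in tagged versus untransfected cells.
2. Tally the filtered peaks between those ends. Compare the tally with N × L/G, where N is all peaks, L is BAC length and G is mappable genome size. Allow for natural clustering by also tallying adjacent windows of length L.
3. Quarantine every peak between the ends, including those outside the gene family. Make no exceptions for small p-values or replicate agreement, since each replicate contains the BAC.
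4. Run motif discovery on peaks outside the interval.
5. Release a quarantined peak only with independent backing, such as a strong motif at a well-defined summit. Discount that backing if random windows of equal width in the interval often match. Mark the others unresolved, including any at the factor's gene.
6. Repeat gene assignment and enrichment, documenting the interval and the quarantined and released peaks. Choose knockdowns from this result.

**Verification.** The revised list should have no cluster delimited by the BAC's ends, and the omitted peaks should contain the motif less often than retained ones. A term that disappears has no reliable support from these data.

**Limits.** The supporting evidence is sparse, the mechanism is inferred, and real sites without motifs may be dropped. Annotation alone may suffice where density and motif frequency were unremarkable initially. Comparing ChIP/input ratios between lines should cancel copy number and is preferable, but needs the same verification. Endogenously tagged lines do not need this remedy.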